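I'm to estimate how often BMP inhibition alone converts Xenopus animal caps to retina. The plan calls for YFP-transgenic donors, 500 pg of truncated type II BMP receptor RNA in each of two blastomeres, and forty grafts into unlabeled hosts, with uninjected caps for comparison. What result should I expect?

Mistaking host retina for graft is the obvious worry, but YFP will distinguish them.

What bothers me is defining a pathway's role by whatever one inhibitor changes. Any second activity gets entered in the same account. I remember that an inhibitor of amyloid cluster formation on fibrils also inactivates clusters already made from free protein, so they get assigned to the wrong route.

My receptor's second activity would be against Activin/Nodal–Smad2, which it can largely suppress with BMP only about half blocked. Caps make retina more readily when both are down. So I expect retina, but possibly more often than BMP inhibition alone would give.

Since labs don't all agree, I need my own blots. Before grafting, I'll halve the dose stepwise from 500 to about 30 pg and compare stage 15 phospho-Smad1/5/8 and phospho-Smad2 with uninjected controls. Caps in 100 µM SB431542 should show what Smad2 inhibition looks like. I'll use the most effective dose that spares phospho-Smad2, even if considerable BMP signaling survives. If there isn't one, I'll report my figure as the outcome of dual inhibition.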